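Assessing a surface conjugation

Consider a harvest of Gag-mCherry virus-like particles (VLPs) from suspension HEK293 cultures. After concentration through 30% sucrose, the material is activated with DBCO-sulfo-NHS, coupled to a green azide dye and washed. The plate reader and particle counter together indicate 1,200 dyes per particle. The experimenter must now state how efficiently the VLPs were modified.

An average cannot identify which particles reacted. Such harvests also contain extracellular vesicles (EVs), and a shared cellular origin does not guarantee shared reactivity. An EV minority can hold almost all the dye while only a few percent of VLPs are detectably labelled.

The essential test is whether EVs alone account for the signal. Obtain their fraction, f, as one minus the ratio of mCherry-positive to scattering counts in nanoparticle tracking. Correct the mean loading, M, with a reaction lacking DBCO. Next, label mock-transfection EVs under identical conditions, at the mixture's EV concentration, to find their loading, E. Culture history must match, because it can shift E nearly twofold.

Provided these EVs resemble the co-produced ones, each VLP averages (M − fE)/(1 − f) dyes. A value within propagated error of zero gives no evidence of VLP modification.

Confirm by two-colour imaging, reporting the proportion of Gag spots with dye within 200 nm. Compare brightness too, since confocal negatives may carry tens of dyes. The imbalance is documented in only one system, so each process needs its own check.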